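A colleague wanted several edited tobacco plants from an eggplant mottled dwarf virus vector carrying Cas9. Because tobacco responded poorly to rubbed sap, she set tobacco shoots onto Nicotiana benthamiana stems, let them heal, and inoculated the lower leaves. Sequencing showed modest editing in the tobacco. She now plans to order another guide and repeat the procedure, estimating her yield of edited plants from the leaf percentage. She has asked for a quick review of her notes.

Swap the graft partners before replacing the guide, so that tobacco is the rootstock. A growing tobacco scion looks like the ideal sink for virus moving in the phloem, but the opposite arrangement can roughly triple editing, probably by infecting more of the tissue. Her modest result may therefore reflect delivery. Since this advantage has not been widely tested, she should compare both orientations with her current guide.

In containment, she should cut back tobacco to several leaves with buds and fit a healthy N. benthamiana wedge into the stem. After seven days of healing, she should inoculate the scion. The tissue to sequence and culture is young symptomatic rootstock foliage, picked about a week after it becomes systemically infected.

Her yield estimate also needs correcting. Infected cells appear to regenerate badly, leaving an edited fraction near half the leaf value. She should calculate shoots needed as plants wanted divided by half the leaf editing fraction, then add a reserve. Every regenerant needs genotyping at all target copies and a separate RT-PCR test for virus.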